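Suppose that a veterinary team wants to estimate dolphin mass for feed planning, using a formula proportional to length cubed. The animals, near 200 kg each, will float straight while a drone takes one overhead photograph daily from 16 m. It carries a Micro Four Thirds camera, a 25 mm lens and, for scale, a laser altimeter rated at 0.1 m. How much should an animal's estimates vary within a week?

Begin by tracing where the metres come from. Everything here is scaled from one modest distance between instrument and subject. A quantity obtained in this way inherits the fractional uncertainty of that distance, and the fraction grows as the distance shrinks. The uncertainty that counts is the one under working conditions.

On paper, 0.1 m in 16 m gives 0.6% in length. Cubing triples this to about 1.9%, or 4 kg. In practice, lengths from this height have a standard deviation of around 2.2%, probably because tilt and unreliable readings over water bring effective height error to about 0.35 m. The team should therefore expect a standard deviation near 13 kg. Anyone expecting 4 kg might change the ration of an animal whose mass is steady.

The remedy is to fly higher. For straight dolphins and this lens, pixel and posture errors are comparatively small, and lengths from 40–50 m are about two to three times more precise than those from 16 m, with similar mean accuracy. Daily scatter should then be roughly 4–7 kg, although any bias in the mass formula remains. Start at 45 m, calibrate the lens, correct for tilt and smooth faulty height readings. Then measure the actual spread from separate hovers over a floating target of known length.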